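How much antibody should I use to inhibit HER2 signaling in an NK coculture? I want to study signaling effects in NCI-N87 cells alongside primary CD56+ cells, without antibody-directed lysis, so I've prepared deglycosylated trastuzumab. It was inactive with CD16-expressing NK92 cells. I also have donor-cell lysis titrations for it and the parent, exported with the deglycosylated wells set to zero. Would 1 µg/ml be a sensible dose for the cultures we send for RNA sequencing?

Go back to the raw readings before choosing, because that export makes your reagent look silent by definition. Primary cells are far more sensitive than NK92 cells. With them, deglycosylated trastuzumab can behave like a roughly 200-fold weaker antibody and give around 40% of parental lysis at your proposed dose. You could end up sequencing the effects of NK attack.

Convert each reading to 100 × (sample − spontaneous release)/(maximum − spontaneous release). From both curves, subtract the lysis of effectors plus targets without antibody. If those wells are missing, rerun with them, using matched tenfold dilutions from 0.0001 to 1,000 ng/ml.

For each donor, find the highest dose at which the deglycosylated curve still matches baseline. It may start rising near 10 ng/ml, but evidence across target lines is thin, so confirm this with your cells and incubation time. Then check whether a silent dose affects signaling. If none does, try a purified F(ab')2 fragment, verifying both its signaling effect and its lack of killing before you sequence.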